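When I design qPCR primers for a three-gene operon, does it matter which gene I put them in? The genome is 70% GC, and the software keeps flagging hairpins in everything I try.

Usually it matters little, provided the three genes really are transcribed together, so use whichever gives the best primers. I would start with the gene you care about most, or the first gene if you want a readout of the promoter. Internal promoters, early termination and uneven decay can make the genes differ, so check a second one if your conclusion concerns the whole operon.

At 70% GC, most hairpin flags are harmless, and I would approach the design this way.

1. Recheck the structures at your annealing temperature, with about 50 mM monovalent salt and 3 mM magnesium. Many tools report folding at 25°C or 37°C. A hairpin that melts 10°C or more below annealing rarely matters, but avoid stable pairing at the 3′ end.

2. Relax the settings to allow primers of 17 to 21 bases, 55 to 70% GC and a Tm of 62 to 66°C, matched within 2°C. Turn off any GC clamp requirement and avoid runs of four Gs.

3. Search all three genes for their least GC-rich stretches, aiming for products of 70 to 150 bp, and check specificity against the genome.

4. Order three pairs and run an annealing gradient from 58 to 68°C on genomic DNA, which saves your cDNA. Keep a pair with one melt peak, one band and 90 to 110% efficiency.

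5. If amplification is poor, add 3 to 5% DMSO or 1 M betaine and repeat the gradient, since both lower melting temperatures. A master mix intended for GC-rich templates is the next thing to try.

Structure in the RNA can cause more trouble than structure in the primers, so use random hexamers and a thermostable reverse transcriptase at 50 to 55°C, with DNase treatment and a no-RT control. Extend the melt curve to about 98°C as well, because GC-rich products can melt near the end of the default range.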